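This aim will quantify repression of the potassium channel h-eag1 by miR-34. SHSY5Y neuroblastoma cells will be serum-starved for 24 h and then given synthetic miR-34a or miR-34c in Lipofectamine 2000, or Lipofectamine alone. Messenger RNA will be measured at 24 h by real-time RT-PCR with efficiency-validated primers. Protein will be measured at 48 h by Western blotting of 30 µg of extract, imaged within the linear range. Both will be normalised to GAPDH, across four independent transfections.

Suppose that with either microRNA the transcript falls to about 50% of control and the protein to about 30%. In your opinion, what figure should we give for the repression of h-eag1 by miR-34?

Your comparison with Lipofectamine alone includes any effect of introducing a small RNA, so it is worth asking how much that could contribute. Synthetic duplexes can stress cells or compete for the silencing machinery, and agreement between miR-34a and miR-34c does not exclude this. To explain your result, though, a nonspecific effect would have to halve the transcript and remove 70% of the protein relative to GAPDH. A general fall in expression would partly normalise out, while competition for the silencing machinery would tend to release endogenous targets from repression. At ordinary mimic doses in healthy-looking cultures, I would expect a modest contribution at most. A dose-matched non-targeting duplex is an easy addition to document that, but I would not expect it to overturn the result.

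The other question is what the number represents. miR-34 also acts on cell-cycle regulators, including the E2F pathway, so some of the decrease could come through reduced transcription of h-eag1. That share could be appreciable, but it is still repression by miR-34, and it matters only if you attribute the entire effect to direct binding. The larger fall in protein is compatible with additional translational inhibition, although the measurements are a day apart, so continued transcript loss could also explain it. The protein decrease already includes the consequences of the transcript decrease, so the two should not be multiplied or averaged.

I would report that miR-34a and miR-34c each reduced h-eag1 protein by about 70% at 48 h, or roughly 3.3-fold, and its mRNA by about 50% at 24 h, relative to mock-transfected cells. If you need one figure, use about 70% repression at the protein level, described as the overall effect of the mimics at the stated dose in serum-starved SHSY5Y cells.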